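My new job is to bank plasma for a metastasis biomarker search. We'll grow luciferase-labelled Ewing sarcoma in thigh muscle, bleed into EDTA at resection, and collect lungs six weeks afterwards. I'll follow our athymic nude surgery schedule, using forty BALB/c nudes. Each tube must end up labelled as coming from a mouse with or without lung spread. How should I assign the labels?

The luciferase invites me to sort by light. But then "with" would mean both spreading and reaching a detectable size, in a host where I don't know the sizes. When a signal hangs on an additional step, real cases that skip it land among the negatives. Enzymologists meet this when a working amino-acid-activating enzyme is silent in an isotope exchange assay, probably because the assay needs the reaction to run backwards too.

My additional step is outgrowth. Ewing cells that light up athymic lungs can leave only micrometastases in BALB/c nudes, probably by growing more slowly, while still affecting around half the mice. I'd be filling my "without" box with plasma from metastatic animals, and might reject a good marker.

So histology will decide the labels. Experience elsewhere is mixed, so I'll pilot about ten untreated mice and see what fraction of histology-positive lungs glow. Every lung gets fixed and read in evenly spaced H&E sections, with a human tumor marker for doubtful foci. I'll cut further levels from negatives, sample more densely if new foci appear, and use the histological incidence to decide whether forty mice are enough.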